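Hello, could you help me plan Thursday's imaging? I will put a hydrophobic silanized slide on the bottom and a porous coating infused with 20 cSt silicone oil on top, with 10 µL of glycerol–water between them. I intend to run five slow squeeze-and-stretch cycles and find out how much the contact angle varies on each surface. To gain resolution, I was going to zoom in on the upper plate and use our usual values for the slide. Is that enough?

Please zoom out until you can see both ends. Oil reaches the slide along the bridge whichever plate is on top, and your usual values will then understate its angle range. The oil does not make the slide slippery, either.

For Thursday, first record a reference between two oil-free silanized slides at the same volume and speed. Then mount the infused plate, add a fresh drop and film your five cycles with a calibrated scale. From each frame, extract the gap, the upper angle and contact radius, and the lower angle and contact radius. Plot them against gap, marking the direction of travel.

Expect the upper end to do most of the sliding at an almost fixed angle. The lower edge will hardly move, while its angle changes steadily across a wider range than the reference, with no advancing or receding plateaus.

Tracking both ends captures this difference, although its predictive accuracy has not been tested against dry angles. Report the slide's variation as the maximum minus the minimum in those five cycles, together with the gap limits.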